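A cell biologist would naturally assume that if the calcium binder BAPTA-AM stops cells clearing damaged mitochondria, that task has a special need for calcium. At the customary dose, however, the drug can also stall the general disposal system, making the special need look greater than it is.

Microbiologists face something similar when they add catalase to honey to destroy peroxide. The enzyme can also blunt methylglyoxal, a second antibacterial ingredient, by an uncertain route, so peroxide gets too much credit. Each reagent reaches beyond its advertised target, which is then held responsible for the entire loss.

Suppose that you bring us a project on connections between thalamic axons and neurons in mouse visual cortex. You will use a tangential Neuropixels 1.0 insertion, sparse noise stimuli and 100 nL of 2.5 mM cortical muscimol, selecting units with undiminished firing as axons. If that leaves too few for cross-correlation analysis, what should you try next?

Your advertised target is the local neurons. Thalamic firing, like general disposal or methylglyoxal, may be the unintended casualty, possibly through lost cortical feedback or receptors on the axons. Your missing axons could already be in the data, labelled cortical.

The other fields' remedies transfer poorly. A lower dose can help with BAPTA-AM, but here it risks leaving local cells active. Nor can you test the second contributor on its own, as with methylglyoxal, because the axons are recorded within the intact circuit.

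Cortical muscimol can reduce axonal firing by roughly 80%. Experience differs among laboratories, so verify this in your preparation. We recommend restoring clusters rejected only for being small or multipeaked, then averaging up to 50,000 spikes each. Look for a second peak lasting over 1 ms on more than 10 channels, together with continued firing where adjacent neurons are almost mute. At your next session, follow muscimol with thalamic tetrodotoxin (100 nL, 100 µM), which should eliminate those candidates' spikes.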